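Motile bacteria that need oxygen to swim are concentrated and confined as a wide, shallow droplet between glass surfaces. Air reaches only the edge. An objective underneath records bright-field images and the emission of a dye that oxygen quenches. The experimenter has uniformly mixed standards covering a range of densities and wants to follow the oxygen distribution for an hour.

**1. Why might direct conversion show oxygen rising towards the centre?**

Once respiration empties the centre of oxygen, cells there stop and sediment. They scatter light on its way to and from the dye, and the lost brightness is mistaken for quenching. The rise cannot reflect a real supply, since glass admits no oxygen.

**2. Can the density standards remove the error?**

They cannot do so reliably. Cells spread through the liquid affect light differently from cells packed against the floor. A transmitted-light correction may also fail, as it averages over depth. The size of the bias is not established, though lifetime imaging would offer a check.

**3. What should the experimenter do instead?**

The essential step is to locate the dense core in every bright-field frame, confirm immotility at high magnification, and mask it as inferred anoxic. Only the motile shell is converted. For linear quenching, c/c_sat = (F₀/F − 1)/(F₀ − 1), where F is background-corrected intensity over the air-saturated signal and F₀ is that ratio without oxygen. The profile should reach about zero at the mask. Frames lacking a core are converted in full.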